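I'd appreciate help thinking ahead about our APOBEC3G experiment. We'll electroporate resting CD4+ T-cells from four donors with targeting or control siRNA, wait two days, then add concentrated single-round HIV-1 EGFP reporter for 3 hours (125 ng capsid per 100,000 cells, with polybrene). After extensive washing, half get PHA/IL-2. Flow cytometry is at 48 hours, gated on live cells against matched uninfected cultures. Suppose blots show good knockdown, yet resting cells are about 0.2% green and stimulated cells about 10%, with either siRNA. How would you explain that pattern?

Let's first ask whether green means infected. Concentrated virus can carry EGFP protein, and activated cells become larger and more autofluorescent. But our matched uninfected cultures account for autofluorescence, and both halves received the same inoculum and washing before stimulation. For carryover to explain the result, it would have to remain bright for two days and appear fifty times as often in stimulated cells. That is unlikely. It could contribute to the 0.2%, which a reverse transcriptase inhibitor control would reveal, but that would only make true resting infection lower.

Next, could residual APOBEC3G hide an effect? Knockdown is never complete, but the remainder would have to sustain essentially the whole block. With good protein depletion at the time of challenge, we would expect at least some rise if APOBEC3G were the main barrier. Meanwhile, 10% infection after stimulation shows that the virus works and the electroporated cells can support it.

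We would therefore explain the pattern as a roughly fiftyfold effect of activation, with the cells' APOBEC3G not being the limiting barrier under these conditions. Resting cells have low dNTP levels, maintained partly by SAMHD1, so reverse transcription is slow, and integration and viral gene expression are also inefficient. PHA/IL-2 relieves these limits, allowing virus that has already entered to finish infection and express EGFP with either siRNA. The reporter alone doesn't identify which step is limiting, and the result leaves untouched APOBEC3G's established activity when packaged into virions.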